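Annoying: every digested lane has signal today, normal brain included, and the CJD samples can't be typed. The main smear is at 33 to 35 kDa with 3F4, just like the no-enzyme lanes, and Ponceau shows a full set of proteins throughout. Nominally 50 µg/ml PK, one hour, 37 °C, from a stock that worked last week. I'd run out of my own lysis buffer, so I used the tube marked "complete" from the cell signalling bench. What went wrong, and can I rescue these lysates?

The borrowed buffer almost certainly inhibited your proteinase K. "Complete" usually means it contains Roche cOmplete or a similar inhibitor cocktail, and signalling labs often add PMSF or AEBSF, both of which inactivate PK. Full-length PrP and an intact Ponceau pattern show that essentially nothing was digested. A dilution error or a failed stock is much less likely.

Ask the owner what went in. To confirm, digest normal brain prepared in each buffer with the same PK. If only the borrowed buffer fails, you have your answer. If both fail, make fresh PK.

The lysates should be recoverable, because the PrP is still intact. In order of preference, I would try these:

1. If you have spare tissue or PBS homogenate, start again for the most dependable typing. Use 100 mM Tris, 100 mM NaCl, 10 mM EDTA, 0.5% NP-40 and 0.5% deoxycholate at your usual pH, since pH affects fragment size.
2. To rescue the lysates, remove the inhibitors. Add at least four volumes of cold methanol, leave at −20 °C for two hours, and spin at about 16,000 g for 30 minutes. Rinse the pellet with methanol, resuspend it in inhibitor-free buffer before it dries hard, and digest as usual. Treat the supernatants as prion waste.
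3. If the pellets won't dissolve or PrP is scarce, use sodium phosphotungstate precipitation on another aliquot, which also concentrates the abnormal PrP.
4. For a quick attempt, redigest an aliquot with 200 µg/ml fresh PK. PMSF decays within hours in water, but other inhibitors persist, and partial digestion can make type 2 look larger.

Anything already boiled in SDS sample buffer can't be rescued for typing, because denatured PrP loses its protease resistance.

Try the rescue on a small portion first, ideally alongside type 1 and type 2 controls treated identically. Trust the typing once normal brain is blank, the Ponceau is largely cleared, and the unglycosylated controls separate at 21 and 19 kDa.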